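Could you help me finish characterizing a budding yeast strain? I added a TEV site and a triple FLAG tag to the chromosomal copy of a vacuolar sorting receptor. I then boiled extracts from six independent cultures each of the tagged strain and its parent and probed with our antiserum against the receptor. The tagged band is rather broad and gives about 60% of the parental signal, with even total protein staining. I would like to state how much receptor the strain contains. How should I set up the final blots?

Set them up so that you compare the strains after cutting the tag off. Your present comparison assumes that both forms of the receptor are detected equally, but even a small tag can smear a band and make a normal amount look reduced. More cultures could simply make that error more significant, and even loading does not rule it out.

First, confirm that your antiserum recognizes the part of the receptor left after cleavage. Make fresh extracts by cold bead beating, without SDS, boiling or cysteine-alkylating inhibitors, which inactivate TEV. Divide every extract, including the parental ones, into a TEV aliquot and a mock aliquot, and incubate them identically.

Pilot the digest with one part TEV to fifty parts protein by mass, at pH 8 with 1 mM DTT, for an hour at 30°C. Increase enzyme or time until the receptor loses its FLAG signal and runs as one band near the parental position. Only then denature the samples, and run all four conditions together.

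Measure the entire band region, including any smear, and normalize to loading. Calculate R = mean tagged signal / mean parental signal separately for mock and cleaved aliquots, with confidence intervals across cultures.

Report the cleaved R as your abundance estimate. If it rises to about one, the shortfall came from detection. If it remains low after complete digestion, the strain probably does contain less receptor, as happens with some tags. Check that TEV leaves the parental signal unchanged, and confirm independently, for instance by staining fixed, permeabilized cells with an antibody against the native receptor.

The evidence for this artifact comes from a single tagged protein, so there is no correction factor you can borrow. Until you have your own digest, write that blot signal is reduced and abundance is unresolved.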